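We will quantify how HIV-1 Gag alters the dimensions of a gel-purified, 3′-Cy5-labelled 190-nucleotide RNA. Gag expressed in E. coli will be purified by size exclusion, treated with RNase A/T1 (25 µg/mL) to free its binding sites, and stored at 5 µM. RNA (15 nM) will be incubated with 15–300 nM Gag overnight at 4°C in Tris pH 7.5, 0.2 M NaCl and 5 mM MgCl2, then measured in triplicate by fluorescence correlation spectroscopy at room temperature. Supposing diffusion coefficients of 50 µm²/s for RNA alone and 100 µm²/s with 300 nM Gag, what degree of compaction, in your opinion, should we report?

Diffusion coefficient varies inversely with hydrodynamic radius, so a rise from 50 to 100 µm²/s would nominally halve the radius, from roughly 4.6 to 2.3 nm, and reduce the hydrodynamic volume eightfold. That interpretation requires the Cy5 to remain attached to full-length RNA.

The main threat is the RNase A/T1, which is added after size exclusion with no subsequent removal. Diluting 5 µM Gag to 300 nM carries over 6% of the stock concentration, or 1.5 µg/mL nuclease. This is roughly 100 nM enzyme against 15 nM RNA. Cold, salt and magnesium may slow cleavage, but will not protect the RNA overnight, and Gag is unlikely to shield every site. One cut near the 3′ end can release a small, fast-moving labelled fragment. Because nuclease rises in step with Gag and is absent from the RNA-only sample, digestion could also give a convincing dose response.

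Gag can compact RNA, but the size of this change argues against that explanation. A 190-nucleotide RNA weighs about 61 kDa and would have a radius of roughly 2.4 nm even as a dry, solid sphere. Adding just one Gag raises that minimum to about 3 nm. An intact, hydrated complex therefore cannot plausibly account for 100 µm²/s, whereas a mixture of free and Gag-bound fragments can.

No degree of compaction should be reported, because the faster diffusion most likely reflects RNA degradation. The RNase treatment should be moved ahead of purification steps that demonstrably remove it, or replaced with polyethyleneimine precipitation and high-salt purification. Before the titration is repeated, a denaturing gel imaged for Cy5 should confirm that the RNA remains full length after overnight incubation with 300 nM Gag.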